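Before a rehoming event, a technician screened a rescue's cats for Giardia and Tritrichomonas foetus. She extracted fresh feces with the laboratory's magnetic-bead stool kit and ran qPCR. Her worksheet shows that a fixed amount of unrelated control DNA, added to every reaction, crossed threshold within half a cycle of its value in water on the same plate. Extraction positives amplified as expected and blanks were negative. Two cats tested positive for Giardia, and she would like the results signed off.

The results can be signed off as they stand. The usual concern with cat feces on a magnetic-bead instrument is that inhibitors come through with the DNA, delaying amplification until weak positives disappear. Where that happens, it is worth washing the stool in 2:1 chloroform:methanol and extracting the dried solids.

Her worksheet shows that it did not happen here. Inhibition is indicated when control DNA amplifies more than one cycle later in an extract than in water. Every extract was within half a cycle, and the comparison was made on the same plate, so drift between runs cannot explain the agreement. The extraction positives also show that the kit recovered parasite DNA. A solvent wash would add labor and halogenated waste with no meaningful delay to remove.

She should report the two Giardia positives and record the other results as not detected, with the ordinary caveat that one stool can miss intermittent shedding. The next batch can go through the same extraction protocol with the same controls.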